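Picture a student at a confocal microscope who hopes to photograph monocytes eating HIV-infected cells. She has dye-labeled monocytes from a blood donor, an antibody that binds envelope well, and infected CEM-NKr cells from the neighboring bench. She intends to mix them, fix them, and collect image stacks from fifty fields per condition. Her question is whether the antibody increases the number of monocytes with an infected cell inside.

Each image she hopes for arises when a monocyte grips antibody on a target and spreads its membrane all the way around. A killer cell only has to touch its target, which is why CEM-NKr serves well in cytotoxicity work. But these cells are bigger than monocytes, and that probably explains why they can go uneaten. Better optics cannot reveal an event that never happened, and she might blame a perfectly good antibody.

She should start with primary CD4+ T cells, which are smaller. They are activated, then used three to four days after infection, and 10–40% p24 positivity will do. She coats them with antibody for 30 minutes at 37°C, adds three monocytes per target, and waits three hours. Then she scores the percentage of monocytes fully enclosing a p24-positive cell and subtracts the percentage seen with irrelevant antibody.

Now, size is an unproven explanation, and laboratories disagree about the line. Before you believe an empty field, put both kinds of target in adjacent chambers and look for yourself.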